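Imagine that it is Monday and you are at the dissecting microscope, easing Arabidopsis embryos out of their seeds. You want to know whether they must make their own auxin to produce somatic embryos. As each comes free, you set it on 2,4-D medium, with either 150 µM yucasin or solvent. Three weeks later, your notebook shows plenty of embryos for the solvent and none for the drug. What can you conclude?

Those embryos met yucasin the moment they left the seed, and that can kill the whole batch. Dead tissue makes no embryos, whatever auxin normally does, so you can conclude nothing until you know they lived. Your control only tells you about life without the drug. Start again, give everyone Monday on plain 2,4-D medium, and move both groups to their treatments on Tuesday. This warning comes from just one laboratory, so watch for yourselves whether the explants grow or bleach, and write that down separately from your counts.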